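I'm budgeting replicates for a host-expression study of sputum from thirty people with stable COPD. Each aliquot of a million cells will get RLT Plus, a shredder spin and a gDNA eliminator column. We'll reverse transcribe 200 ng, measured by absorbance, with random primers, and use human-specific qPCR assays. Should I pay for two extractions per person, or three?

You might expect trouble from primers amplifying microbial genes, but your human-specific assays take care of that. My concern is that every replicate uses one gentle treatment on contents of very different toughness.

When a barrier keeps something from the step meant to handle it, repetition reproduces the error. A fine membrane between cultured cells can hide lipid transfer, perhaps by blocking large carriers, and extra wells would not reveal it.

In sputum, bacterial walls probably survive the buffer and keep DNA away from the eliminator. That DNA turns up in your eluate and counts towards the 200 ng. Three extractions could agree nicely while all supplying too little RNA.

Fix the lysis before choosing a number. Vortex each aliquot in 350–600 µL of RLT Plus with mixed 0.5 and 1.0 mm ceramic beads for 5 minutes, spin for 1 minute at 12,000 × g, and then use the eliminator. This can make bacterial DNA undetectable without the damage done by repeated DNase. Verify it by universal bacterial PCR without reverse transcription, and let the scatter among bead-treated pilot duplicates decide whether you need a third.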